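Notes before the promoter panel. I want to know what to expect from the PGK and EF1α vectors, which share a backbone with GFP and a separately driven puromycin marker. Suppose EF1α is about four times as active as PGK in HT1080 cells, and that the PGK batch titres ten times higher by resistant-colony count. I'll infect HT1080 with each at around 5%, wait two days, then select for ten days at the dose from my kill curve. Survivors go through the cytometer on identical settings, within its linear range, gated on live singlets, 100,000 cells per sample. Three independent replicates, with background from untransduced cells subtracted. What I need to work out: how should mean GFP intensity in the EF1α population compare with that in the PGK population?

At 5% infection, most cells never acquire a vector and very few acquire two. Extra copies would brighten a cell, but Poisson statistics put multiple integrations at only about 2.5% of transduced cells, for a mean of 1.03 copies. Uneven susceptibility could raise that a little in both arms. The tenfold titre difference just changes the volume you add, since you are matching the infected fraction.

The transduced cell then has two days to build resistance before puromycin arrives. Selection could favour integration sites that express well, or the neighbouring promoter could influence the marker, narrowing the GFP gap. That would matter if most single-copy cells in one arm struggled to survive, which is unlikely with the same separately driven marker and an ordinary kill-curve dose. By day twelve, survivors have divided many times, diluting out carried-over GFP and unintegrated vector, and their fluorescence is near steady state. GFP is too stable for harvesting to change it appreciably.

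Expect the background-subtracted mean GFP intensity of the EF1α population to be about four times that of the PGK population, with broad, possibly overlapping distributions from integration-site effects. No correction for titre is needed.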